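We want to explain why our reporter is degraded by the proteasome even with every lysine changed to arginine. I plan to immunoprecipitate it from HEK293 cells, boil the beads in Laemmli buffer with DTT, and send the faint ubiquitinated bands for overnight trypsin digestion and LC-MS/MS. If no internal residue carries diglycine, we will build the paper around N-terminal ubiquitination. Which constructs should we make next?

Your reporter still has cysteine, serine and threonine as possible acceptors, and your preparation could strip ubiquitin from them. DTT cleaves thioesters, while boiling and overnight incubation at pH 8 and 37 °C cause serine ester loss. Abundant E2 conjugates remain identifiable after boiling and in-gel digestion, but your bands are faint.

Elute in SDS at room temperature without thiols, using TCEP if you need reduction. Charge wild-type UbcH5c and its C85S mutant with E1, ubiquitin and ATP to make thioester and ester standards, and process them beside the reporter. Leave out iodoacetamide, which can mimic diglycine, and add +114.0429 Da on cysteine, serine and threonine to your search.

If the standards fail, fix the preparation. If only the reporter fails, its linkage could still be breaking, so compare a three-hour digest with Arg-C Ultra and Lys-C at pH 5 and 37 °C, an option still unproven for diglycine.

Choose your constructs after these runs, and call the linkage unresolved until fragment spectra place it.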